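To test whether a fungicide signals through a particular sensor, one deletes the sensor and looks for a lost response. I read that this works for fludioxonil at low doses, but that at very high ones the mutant can respond regardless, through an unexplained bypass.

Lidocaine sets a similar trap. At 10 mM, mouse nerves need two ion channels to release the peptide CGRP. At 30 mM, another mechanism drives release even in knockouts. In both cases, something important seems expendable because the assay admits another way to the same endpoint.

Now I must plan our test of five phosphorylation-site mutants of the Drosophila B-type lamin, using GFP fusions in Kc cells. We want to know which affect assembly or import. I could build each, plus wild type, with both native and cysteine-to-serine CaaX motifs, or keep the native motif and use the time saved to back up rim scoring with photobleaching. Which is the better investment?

My mutations correspond to the deletions, and a steady rim to the response. The extra route is membrane binding by the farnesyl group on the native motif. With that available, I could discard a site that really matters. I have no dose to turn down, so I must remove the route by mutation.

Photobleaching wouldn't rescue the smaller design, because the anchor can give a defective lamin normal mobility as well as a rim. I'll build all twelve constructs, score about 200 cells each at 24 and 48 hours, and bleach both sets. Every mutant gets compared with wild type of the same background and similar brightness. Which sites will matter I can't predict, but none gets called inert on its anchored form alone.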